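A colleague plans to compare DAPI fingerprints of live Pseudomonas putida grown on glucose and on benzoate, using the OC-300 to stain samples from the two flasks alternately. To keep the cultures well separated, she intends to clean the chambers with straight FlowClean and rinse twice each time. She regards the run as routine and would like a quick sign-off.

Straight cleaner may buy her nothing, as it removes some species no better than water. It also slightly changes Kocuria rhizophila fingerprints on this sampler, as does 10%, presumably through protease that outlasts the rinses. A 1% dilution in ultrapure water spares those fingerprints and cleans much like 10%, with around 1–4% carryover remaining.

For Pseudomonas, she should split one culture and compare water, 1% and straight cleaner, running blanks between samples. I would approve 1% with two rinses once it reproduces the water-only fingerprint and roughly equals the lowest carryover.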